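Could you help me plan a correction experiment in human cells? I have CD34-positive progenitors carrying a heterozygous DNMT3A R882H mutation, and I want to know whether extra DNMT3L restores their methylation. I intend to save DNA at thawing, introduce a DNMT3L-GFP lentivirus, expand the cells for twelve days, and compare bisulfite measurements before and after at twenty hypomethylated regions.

Add an empty-vector arm. In mouse marrow with the equivalent mutation, two weeks of cytokine culture with vector alone leaves hypomethylated regions more methylated than in fresh marrow, so an inactive construct can resemble a partial rescue. Whether human progenitors do this is unsettled, so treat your baseline as something to measure.

Split each thaw between DNMT3L and the GFP-only backbone, grow them identically, and sort both on day 12. Sequence the same twenty regions, keeping the starting DNA as a reference. Attribute to DNMT3L only the methylation above that donor's empty-vector value.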